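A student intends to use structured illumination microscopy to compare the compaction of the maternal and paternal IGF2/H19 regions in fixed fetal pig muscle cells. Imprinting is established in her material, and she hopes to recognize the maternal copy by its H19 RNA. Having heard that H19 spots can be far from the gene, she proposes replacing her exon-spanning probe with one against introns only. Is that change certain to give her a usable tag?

**Question 1. Can she count on the new probe?**

No. With an exon-spanning probe, around three quarters of single H19 spots in this tissue lie away from both loci, and sharper imaging cannot put them at the gene. Most likely the RNA accumulates at another site after it is made, which makes an intron probe a sensible attempt with no guarantee.

**Question 2. How can she tell whether it works?**

She should perform sequential RNA–DNA FISH on 50–100 nuclei and measure the three-dimensional distance from each spot to the nearest allele, counting, for example, 1 µm or less as adjoining. The spots must disappear on an RNase-treated slide and adjoin a locus about as often as those of IGF2, which stays at its gene in this tissue.

**Question 3. What if it fails?**

Paternal IGF2 RNA could tag one copy of the region, leaving the other as presumably maternal. She should put that tag through the same check, and assign parental origin only with a probe that passes.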